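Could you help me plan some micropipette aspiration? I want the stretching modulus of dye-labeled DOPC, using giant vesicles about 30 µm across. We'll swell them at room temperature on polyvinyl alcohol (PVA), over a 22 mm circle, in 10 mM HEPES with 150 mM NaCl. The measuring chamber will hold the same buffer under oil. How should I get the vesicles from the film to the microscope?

Osmotic drift is the usual fear in aspiration, but matched buffer protected from evaporation takes care of that. I would think harder about the fact that you are growing objects on a support and need them to leave it one at a time. The growth medium can decide whether they sit loosely apart or pressed together, and a jolt that frees individuals in the first case can bring away whole groups in the second.

In dilute buffer, DOPC forms separate spheres on PVA, and a tap releases them. At your salt concentration it forms crowded hemispheres attached to the film, possibly because salt alters membrane stiffness and bilayer spacing. Tapping would give you tight bunches, with few free spheres to aspirate. Sonication would give smaller vesicles with internal tubules, whose spare membrane could make the bilayer seem too easy to stretch.

So grow them sparsely and lift them off with gentle flow. As a starting load, spread 5 µl of 1 mg/ml lipid evenly over your circle. Dry it under vacuum for at least two hours, then swell in 1 ml of buffer for about an hour. Without tapping the chamber, gently pipette 200 µl up and down just above the surface. Transfer with a cut tip to a chamber pretreated for five minutes with 3 mg/ml beta-casein. Look there for clean, single vesicles of 10–100 µm, and if you find bunches, use less lipid and avoid knocks.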